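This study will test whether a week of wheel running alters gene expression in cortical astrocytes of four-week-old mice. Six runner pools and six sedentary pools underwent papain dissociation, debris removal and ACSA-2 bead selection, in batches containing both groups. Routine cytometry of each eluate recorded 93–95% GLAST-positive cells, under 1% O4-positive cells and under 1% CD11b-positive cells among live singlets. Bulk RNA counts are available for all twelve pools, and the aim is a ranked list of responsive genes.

We will fit a standard negative binomial model to the existing counts, with terms for batch and running, treating each pool as one biological replicate. The isolations will be used as they are.

ACSA-2 selection from juvenile forebrain can cause trouble when O4-positive oligodendroglia are captured too. They can reach about a third of the cells, and differences in their share can resemble gene regulation. That circumstance calls for anti-O4 depletion before ACSA-2 labelling. Here, O4-positive cells are below 1% in every eluate from both groups, so repeating the work with depletion would cost animals and time for almost no gain.

Before fitting, we will filter out genes with very low counts, estimate library size factors and inspect a principal component plot for swapped or failed samples. We will test the running coefficient and control the false discovery rate at 5% with the Benjamini–Hochberg procedure. Genes will be ranked by adjusted P value and reported with log2 fold changes and standard errors. The cytometry values will accompany the results.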